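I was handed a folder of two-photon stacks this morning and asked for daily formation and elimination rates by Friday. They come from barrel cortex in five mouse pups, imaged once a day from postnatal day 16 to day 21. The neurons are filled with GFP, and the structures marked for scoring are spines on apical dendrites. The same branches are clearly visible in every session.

A hasty answer would discard the requested rates and give only net density, just because these animals are young. That precaution belongs to developing presynaptic puncta, which travel along axons, split and merge, so that relocation reads as loss plus gain. But I am scoring spines, which remain attached at their bases. Position on the dendrite is a sound guide to identity.

I will align the branches, match spines between consecutive days, and divide the numbers gained and lost by the earlier day's count. Then I will report both rates for each pup.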